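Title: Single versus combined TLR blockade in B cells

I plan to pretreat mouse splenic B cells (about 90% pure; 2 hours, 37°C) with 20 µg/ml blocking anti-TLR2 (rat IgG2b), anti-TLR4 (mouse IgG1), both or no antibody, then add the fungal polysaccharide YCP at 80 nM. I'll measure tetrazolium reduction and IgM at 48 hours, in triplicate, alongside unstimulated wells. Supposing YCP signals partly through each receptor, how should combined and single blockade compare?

If each receptor carries part of the YCP signal, blocking one leaves the other working, while blocking both removes more of the total input.

The main alternative is that antibody dampens B cells regardless of its target, particularly if the combination doubles the IgG to 40 µg/ml. B cells carry inhibitory FcγRIIB, which can bind both isotypes. However, its inhibition depends mainly on co-clustering with the B cell receptor, which soluble anti-TLR antibodies should not appreciably cause. To mimic blockade, nonspecific IgG would have to remove a substantial share of the response, and that is unlikely at these ordinary concentrations with azide-free preparations. Dose-matched isotype controls would document this, but the prediction does not depend on them.

Each antibody alone should therefore partly reduce YCP-induced tetrazolium reduction and IgM, and the combination should reduce both further. The expected order is YCP without antibody highest, the single blockades intermediate, combined blockade lower, and unstimulated wells lowest. The effects need not add exactly, because both receptors share MyD88 signalling, and some response may remain through incomplete blockade or other receptors.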